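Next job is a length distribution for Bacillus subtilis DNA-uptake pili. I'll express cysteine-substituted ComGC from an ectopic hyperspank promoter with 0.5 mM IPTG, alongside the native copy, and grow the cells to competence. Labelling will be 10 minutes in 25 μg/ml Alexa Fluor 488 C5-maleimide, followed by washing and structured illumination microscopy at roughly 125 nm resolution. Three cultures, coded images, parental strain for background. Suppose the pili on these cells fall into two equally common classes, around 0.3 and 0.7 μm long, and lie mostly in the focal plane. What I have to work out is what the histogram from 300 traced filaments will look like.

Your two classes are 0.4 μm apart, about three times the resolution, and even the shorter one is more than two resolution elements long. Tracing errors of roughly 50 nm would broaden each peak without merging them. Since the pili lie mostly in the focal plane, foreshortening is also small: a 20° tilt removes only 6%.

The main measurement risk is at the base, where cell-body fluorescence can obscure the start of a filament. That could shift lengths slightly and make you miss some short pili. It would have to conceal most of a 0.3 μm projection to remove that peak, which is unlikely with washed cells at this resolution.

You might also wonder whether inducing extra ComGC lengthens the pili by supplying more subunits. That would matter if you claimed these were wild-type lengths, but your 0.3 and 0.7 μm classes already describe the induced cells. Any such effect is included in those numbers and does not change the prediction.

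Expect two distinct peaks near 0.3 and 0.7 μm, with roughly 150 filaments in each and a trough near 0.5 μm. The short class may be slightly underrepresented, and the widths will reflect both tracing error and the real spread within each class. Bins of about 50 nm should show this well. Report the two modes and their proportions for the induced strain, because the overall mean of about 0.5 μm will describe few of the actual pili.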